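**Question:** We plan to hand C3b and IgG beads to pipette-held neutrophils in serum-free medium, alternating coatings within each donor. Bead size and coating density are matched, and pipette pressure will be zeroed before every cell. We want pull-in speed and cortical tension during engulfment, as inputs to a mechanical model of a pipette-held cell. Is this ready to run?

**Best answer:** Pressure drift is the usual concern with tension measurements, and your zeroing covers it. Hand delivery also catches the eye, because generous conditions can let a weak trigger succeed as often as a strong one. That causes trouble when success rates are read as potency. C3b can equal IgG on a pipette, perhaps through firmer contact, while many bound C3b beads go uneaten in suspension.

Your model, however, describes a held cell that is already engulfing. It makes no use of how often free cells begin, and how engulfment proceeds is exactly what micropipettes measure well. Run it as written, tracking bead position for speed and using aspiration pressure and cell geometry for tension.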